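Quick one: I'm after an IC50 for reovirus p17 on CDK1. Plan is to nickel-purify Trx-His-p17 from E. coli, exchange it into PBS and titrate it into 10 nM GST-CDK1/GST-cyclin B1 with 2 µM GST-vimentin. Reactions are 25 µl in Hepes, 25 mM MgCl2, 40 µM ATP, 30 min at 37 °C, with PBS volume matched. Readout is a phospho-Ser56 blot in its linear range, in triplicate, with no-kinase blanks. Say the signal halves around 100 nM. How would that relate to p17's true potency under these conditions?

The first thing to weigh is whether the tag, or simply adding protein, could suppress the reaction. At 100 nM, your fusion adds only a few micrograms per millilitre to a mixture already holding roughly 160 µg/ml of GST-vimentin, far too little for a bulk protein effect. Thioredoxin-His would have to be a submicromolar CDK1 inhibitor in its own right, which is unlikely, and it cannot meaningfully deplete 25 mM magnesium. A tag-only titration would document this, but I would expect it to be flat in that range.

You might also wonder whether binding uses up one of the components. With 10 nM kinase, half inhibition ties up about 5 nM p17, so free and total inhibitor differ by only about 5%. Nor could 100 nM p17 mask half of your 2 µM vimentin by one-to-one binding.

Finally, a single nickel step can carry over bacterial ATPases. They would need to consume a large share of your 40 µM ATP in 30 minutes. If they made up roughly 10 nM at the midpoint, that would take dozens of turnovers per minute, well above the usual basal rate of a contaminant such as DnaK. That is unlikely with a reasonably clean preparation.

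So a halving near 100 nM should be a fair measure of p17's potency under these conditions, within roughly the twofold precision of a blot. Fit the full curve and report an IC50 of about 100 nM for the fusion protein, stating the kinase, ATP and vimentin concentrations, since converting it to a Ki would require knowing the mechanism.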